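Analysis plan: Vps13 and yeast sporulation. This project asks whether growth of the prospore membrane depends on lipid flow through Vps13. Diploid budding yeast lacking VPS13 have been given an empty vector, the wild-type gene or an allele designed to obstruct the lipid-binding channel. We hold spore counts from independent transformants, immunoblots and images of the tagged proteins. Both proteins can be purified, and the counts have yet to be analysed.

We will compare sporulation between constructs, but attributing any failed rescue to transfer will depend on a tethering test. A correctly expressed and localised bridge protein may still fail to grip its second membrane, which would also depress bulk transfer. Some transfer mutants of the related ATG2A reportedly tether poorly. That evidence is slight, comes from in vitro work and may not extend to Vps13.

We will titrate both purified proteins and quantify fluorescent liposomes captured by bead-bound membranes, comparing them below saturation and against a protein-free control. Transfer assays will use identical lipids, vesicle sizes and partners. Donors will carry 2% each of NBD and rhodamine lipids, and NBD fluorescence will be divided by its post-detergent value.

If the allele retains tethering but loses transfer and rescue, we will report support for a transfer requirement. If tethering is weakened or cannot be measured, we will report the two contributions as unresolved, however consistent the transformants are. Given normal expression and localisation, we will then conclude only that the residues serve a function beyond targeting.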